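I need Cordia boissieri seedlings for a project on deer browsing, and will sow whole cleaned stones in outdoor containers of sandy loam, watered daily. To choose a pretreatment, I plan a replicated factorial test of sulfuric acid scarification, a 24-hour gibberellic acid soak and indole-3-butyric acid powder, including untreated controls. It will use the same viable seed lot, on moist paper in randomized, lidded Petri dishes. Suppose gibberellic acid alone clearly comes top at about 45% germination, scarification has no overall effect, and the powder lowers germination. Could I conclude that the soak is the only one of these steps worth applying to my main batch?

Let's start with what we count in a dish, which is a radicle coming out of a stone. What we need for the deer is a seedling that has escaped the stone, pushed through soil and rooted. A seed that will do all that gets the same score as one that puts out a root tip and then stalls.

We can set aside seed quality and dish position, since the lot is shared and the dishes are replicated and randomized. We might also worry that scarification's lack of an overall effect hides a useful interaction with gibberellic acid, but the soak alone clearly beat the combinations. So we can trust the ranking for germination on paper.

Would that ranking survive burial? We are sowing whole stones, so each seedling must pull its cotyledons free of a hard endocarp. Acid could weaken that wall enough to help the shoot escape without changing how many radicles appear. Gibberellic acid, meanwhile, can prompt weak embryos to germinate and produce thin, elongated shoots, so some of our 45% may never establish. Daily watering could also leach out any soluble inhibitors that remain around a stone in a closed dish, shrinking the soak's advantage.

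The powder's poor score is ambiguous too. Concentrated auxin inhibits root elongation, and on paper it stays against the emerging radicle. In draining loam it would be diluted, and might be harmless or even encourage lateral roots. We don't know that either rejected treatment helps, but their plausible benefits come after the point at which we stopped scoring.

So we can't yet conclude that only the soak is worthwhile, and there is a real risk of discarding a step that yields more usable plants. We should run the factorial in the outdoor containers, at the intended sowing depth and watering, and choose the main batch's treatment by healthy established seedlings per stone sown.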